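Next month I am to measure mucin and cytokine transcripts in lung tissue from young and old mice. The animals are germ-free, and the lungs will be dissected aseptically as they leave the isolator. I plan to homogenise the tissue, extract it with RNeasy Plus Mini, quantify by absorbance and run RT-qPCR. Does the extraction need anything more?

Airway material makes me think of sputum, where bacterial DNA gets through the eliminator column and inflates the RNA reading unless the lysate is first vortexed with small ceramic beads. That problem requires bacteria in the sample, though. These mice are germ-free and the dissection is aseptic, so there are none to contribute DNA. I only need ordinary tissue homogenisation and the usual no-reverse-transcriptase control for mouse genomic DNA. I'll follow the kit's tissue protocol as written, with no added step for bacterial DNA.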